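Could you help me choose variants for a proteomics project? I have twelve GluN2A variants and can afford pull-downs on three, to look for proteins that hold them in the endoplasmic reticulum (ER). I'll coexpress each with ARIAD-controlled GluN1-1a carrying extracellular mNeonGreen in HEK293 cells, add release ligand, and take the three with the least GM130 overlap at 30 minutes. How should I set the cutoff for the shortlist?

Change the selection assay first, or you could spend the budget on variants that traffic normally. In HEK293 cells, wild-type GluN1/GluN2A gets to the surface in about an hour with no detectable Golgi buildup, so low overlap does not identify retention.

Because this result varies among labs, check wild-type surface signal and Golgi enrichment at 0, 15, 30 and 60 minutes, with GluN1/GluN3A as the positive control for enrichment. Keep overlap as a criterion only if your wild type's Golgi signal rises.

For the shortlist, give 1 µM ligand for 60 minutes, fix, and stain unpermeabilized cells with anti-mNeonGreen and a secondary in another color. Include no-ligand wells for every variant. Divide each cell's background-subtracted stain by its native mNeonGreen, then normalize to released wild type. Expect moderate defects to cost about a third of the signal and severe ones to leave a tenth or less.

This measures net delivery, so use antibody uptake to exclude candidates that arrive and are rapidly internalized. Send the three remaining variants with the poorest delivery for pull-downs.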